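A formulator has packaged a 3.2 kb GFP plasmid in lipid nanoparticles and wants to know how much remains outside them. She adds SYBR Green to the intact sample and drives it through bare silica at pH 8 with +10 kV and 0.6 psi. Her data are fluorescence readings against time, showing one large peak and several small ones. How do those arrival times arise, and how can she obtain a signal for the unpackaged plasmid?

Suppress electroosmotic flow with a neutral coating, and run at about −10 kV with 0.6 psi forward pressure.

To see why, write velocity = pressure-driven velocity + (electroosmotic mobility + analyte mobility) × field. Plasmid and particles both have mobilities near −4 × 10⁻⁸ m²/V·s, so her original settings deliver them together, although free mRNA would resolve. Both fluoresce, so their areas add.

Coating largely removes the electroosmotic term, and reversal pulls DNA toward the detector. Free plasmid then arrives well ahead. Mobility alone cannot predict that lead, which may reflect different streamlines, so verify it by spiking in plasmid.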